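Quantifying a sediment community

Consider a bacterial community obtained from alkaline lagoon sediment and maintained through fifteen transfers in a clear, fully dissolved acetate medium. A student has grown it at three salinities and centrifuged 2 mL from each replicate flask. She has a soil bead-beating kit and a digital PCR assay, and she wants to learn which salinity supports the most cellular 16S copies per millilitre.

Bead-beat the pellets directly, following the kit instructions. Remove the medium, resuspend each pellet in lysis buffer, beat, purify and elute in a fixed volume. Copies per millilitre equal copies per µL of eluate multiplied by elution volume in µL and divided by 2 mL. Include an extraction blank, and dilute some extracts to check inhibition.

More preparation can be worthwhile when environmental solids enter the tube. As little as 200 mg may remove more DNA from the yield than its attached bacteria add, so cells are washed off before lysis. Putting the solids back usually benefits soil, compost and sludge, whereas it can eliminate nearly all recovery from sediment. That pattern is not consistent among laboratories, and should be checked for each matrix by extracting whole-cell spikes with and without solids.

After fifteen transfers in dissolved medium, however, the lagoon's particles have been diluted away. The student's pellets are already what a separation would aim to produce. Additional washes and slow spins would only offer opportunities to lose cells.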